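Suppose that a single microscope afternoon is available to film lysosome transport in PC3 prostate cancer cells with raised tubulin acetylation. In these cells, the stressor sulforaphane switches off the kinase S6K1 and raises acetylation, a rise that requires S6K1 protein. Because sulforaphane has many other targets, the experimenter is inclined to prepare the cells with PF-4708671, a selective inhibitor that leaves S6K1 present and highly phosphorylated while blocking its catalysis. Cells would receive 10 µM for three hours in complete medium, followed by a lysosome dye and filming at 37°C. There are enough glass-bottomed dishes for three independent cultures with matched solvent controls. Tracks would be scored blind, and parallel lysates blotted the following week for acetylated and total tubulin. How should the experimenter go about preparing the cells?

Your afternoon depends on acetylation already being raised when filming starts, and the blot will only tell you a week later. Exposure is unlikely to be the obstacle, since 10 µM PF-4708671 for three hours is a reasonable treatment for inhibiting S6K1 in complete medium. The dye and illumination can disturb lysosomes, but they apply equally to your solvent controls, and blind scoring protects the comparison.

The harder question is whether the two drugs leave S6K1 in the same state. If losing its catalytic activity were enough to raise acetylation, removing the protein should tend to raise it too. Instead, the rise requires the protein. That suggests either that inactive S6K1 does something physically, such as binding a partner, or that S6K1 merely permits a response driven by another sulforaphane target.

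In complete medium, nutrients and growth factors keep mTORC1 phosphorylating S6K1 throughout your incubation, and with PF-4708671 the phosphorylated form accumulates. Sulforaphane pushes it towards the dephosphorylated form. Both silence the kinase, but phosphorylation also governs its shape and binding partners. If acetylation depends on dephosphorylated S6K1, the inhibitor drives the protein the wrong way. If it depends on a separate stress signal, the inhibitor probably never supplies it. Either way, you risk filming three cultures with ordinary acetylation. Sulforaphane's other targets are a real drawback, because they could alter transport independently, but that limits your interpretation while still giving you the cells you need.

I would prepare the cells with sulforaphane, at the dose and duration that already raise acetylation in PC3 cells, keeping your three cultures and matched solvent controls. I think the inhibitor is more likely than not to miss the rise, although that is an inference. Run the acetylated and total tubulin blot on a trial preparation before the microscope day, and describe any transport change as accompanying sulforaphane-induced acetylation, since these films alone cannot show that acetylation caused it.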